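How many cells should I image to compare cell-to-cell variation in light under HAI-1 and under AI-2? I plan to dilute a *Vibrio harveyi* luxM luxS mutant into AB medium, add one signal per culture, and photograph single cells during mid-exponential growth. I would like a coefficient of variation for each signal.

First find out whether HAI-1 gives enough light to image. In one such strain at that stage, it yields about a thousandth of AI-2's light, yet roughly doubles the response to low AI-2. Your coefficient could therefore mostly describe camera noise.

Labs disagree on this pattern, so compare vehicle, 0.25 µM D-HAI-1, 0.25 µM AI-2 and both in bulk cultures, reading light per OD600 at your imaging time. If HAI-1 is nearly dark alone but brightens AI-2, keep the stock and size your experiment around imaging AI-2 with and without it.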